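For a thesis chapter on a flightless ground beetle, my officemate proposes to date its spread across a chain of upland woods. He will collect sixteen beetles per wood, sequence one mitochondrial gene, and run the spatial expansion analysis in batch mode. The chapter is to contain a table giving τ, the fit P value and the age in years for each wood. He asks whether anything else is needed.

The single spatial expansion model has room for just one mismatch peak beyond zero, however many the data contain. In strongly structured grey mouse lemurs with two, it still passes, and τ sides with the locally dominant peak, producing ages that differ severalfold. Whether beetles follow suit is something his table would not reveal.

He should add figures showing observed against fitted distributions, one per polymorphic wood and one for all woods together. What matters is a nonzero peak that goes unfitted in the combined figure and also occurs within woods, since pooling alone introduces between-wood differences.

Such a peak calls for reporting both, provisionally dating each, and adding a column that identifies the peak behind each τ. The values should not be averaged or read as an order of arrival. Before interpreting them, he should simulate a second expansion following a first, timed from his peaks, and compare the shapes visually. That checks plausibility and does not prove two expansions.

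If the figures show every recurring peak accounted for, he can submit the table as designed, with the figures beside it.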